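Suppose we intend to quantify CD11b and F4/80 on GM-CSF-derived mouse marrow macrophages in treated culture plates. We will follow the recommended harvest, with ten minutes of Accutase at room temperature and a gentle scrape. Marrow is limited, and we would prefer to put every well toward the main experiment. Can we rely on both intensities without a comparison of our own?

Each intensity arises from antibody binding to whatever epitope is accessible after detachment. Thus, measured signal = signal before harvest + harvest effect, separately for each marker.

Warmer, longer digestion shifts CD11b, whereas your protocol leaves it comparable to EDTA. Agreement for one marker does not carry to another, and F4/80 still differs moderately.

Subtracting the readings from two harvests of matched cultures cancels the starting signal, revealing harvest dependence but not the true value. Therefore, reserve parallel wells for 15 minutes of EDTA on ice, scrape, and compare both markers within matched live-cell gates.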